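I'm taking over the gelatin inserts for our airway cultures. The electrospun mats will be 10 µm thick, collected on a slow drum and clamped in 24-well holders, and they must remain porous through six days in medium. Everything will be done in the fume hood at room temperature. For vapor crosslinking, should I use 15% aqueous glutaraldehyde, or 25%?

The stronger solution raises the question of fumes, but the hood takes care of that.

What both options share matters more: each surrounds a water-soluble mesh with wet air. A structure that softens while it is being fixed can lose its detail first, and diluting the fixative removes none of the softener. So either solution could fuse my bare fibers. With 15%, I'd also get a membrane that lasts a day at most, and lose the culture.

It has to be 25%, with the moisture handled separately. Gelatin keeps its fiber diameter if it is crosslinked on a far thicker mat of polyvinylpyrrolidone (PVP). That mat collapses, which sounds ruinous for the pores, yet the film stays underneath, and it probably acts as a sink for water.

I'll spin roughly 175 µm of PVP, add the gelatin, and expose the whole stack for 90 minutes, which should give over a week of stability. The backing will support the membrane while I clamp it dry. Then I'll soak the PVP away, quench for four hours in 2 M glycine and wash twice. The evidence for the benefit is thin, so my first run will include bare gelatin for comparison under the electron microscope.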